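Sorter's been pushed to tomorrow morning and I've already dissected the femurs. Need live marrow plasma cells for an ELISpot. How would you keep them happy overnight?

I'd leave the marrow inside the bones and flush it in the morning. Plasma cells die quickly outside their niche, and generally hold up better in cold, intact femurs.

Clean off the muscle, leave both ends on, and submerge the bones in 10 to 15 mL of cold RPMI with 10% FBS, pen/strep and 10 to 25 mM HEPES. Keep the capped tube at 4°C, away from any spot in the fridge that freezes.

If you've already flushed or cracked them, make a gentle suspension in the same medium at roughly 2 to 5 million cells per mL and refrigerate that. Leave red cell lysis and staining until tomorrow, and avoid the 37°C incubator, where they do poorly without survival factors.

Start about two hours before your slot. Flush, filter at 70 µm, and stain cold in azide-free buffer with a viability dye. CD138 can fall with storage and handling, so gate generously and, for mouse cells, add TACI or Sca-1. Sort with a 100 µm nozzle at low pressure into medium with 20% FBS, then count live cells and plate promptly in a dilution series, about 30 to 1,000 per well. Expect some loss, so compare only samples held the same way.

Coat the ELISpot plate tonight. If the sorter slips again, you can plate whole or CD138 bead-enriched marrow instead.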